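"This mutant isn't protected, so its missing gene must be required." That reading can be wrong when indole shields Pseudomonas bacteria from an antibiotic. Mutants may simply need more or less indole than normal cells, possibly because defence and stress balance differently. Generally, a condition tuned to one subject can hide another's ability.

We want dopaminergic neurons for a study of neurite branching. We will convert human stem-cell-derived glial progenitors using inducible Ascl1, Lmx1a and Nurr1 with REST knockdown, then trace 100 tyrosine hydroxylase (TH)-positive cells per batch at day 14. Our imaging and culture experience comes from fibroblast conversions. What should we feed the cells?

| Bacteria | Conversion |
|---|---|
| Normal strain | Fibroblasts |
| Mutant | Glial progenitors |
| Standard indole dose | NDiff227 with CHIR99021, SMAD inhibitors and valproate |
| "Unprotected" | "Barely convertible" |

Borrowing the familiar recipe would leave few cells to trace. The match suggests checking the medium, but the remedy is particular to these cells and goes beyond changing a dose.

Feed glial progenitors B27/Neurobasal with growth factors from day 3, maintaining 2 µg/mL doxycycline from the day after transduction. Drop CHIR99021, the SMAD inhibitors and valproate, and expect TH efficiency about twelve times that of the standard recipe. Choose afresh if you return to fibroblasts, which favour an N2-supplemented base and benefit from CHIR99021.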